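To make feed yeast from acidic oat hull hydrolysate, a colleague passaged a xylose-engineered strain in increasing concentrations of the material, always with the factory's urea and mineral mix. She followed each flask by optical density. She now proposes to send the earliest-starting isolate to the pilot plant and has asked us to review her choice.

Picking the earliest starter could deliver a tolerant yeast that never turns xylose into feed. Xylose is used last, and lean cultures may stop before selection reaches it. Measure what remains. If xylose is left, evolve again with 10 g/L yeast extract in most lines, reseeding at OD600 0.1 or below so that crowding cannot substitute for adaptation. Some lines grown dense this way still consume xylose on urea and minerals. Find them by ranking isolates on residual xylose and biomass in concentrated factory medium. Support comes from another feedstock, so keep mineral lines for comparison.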